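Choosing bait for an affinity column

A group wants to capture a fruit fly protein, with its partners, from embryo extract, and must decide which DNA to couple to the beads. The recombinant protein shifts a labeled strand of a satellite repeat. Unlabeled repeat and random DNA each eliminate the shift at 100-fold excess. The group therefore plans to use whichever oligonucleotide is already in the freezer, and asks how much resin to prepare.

The bait must be settled before the resin volume, because these data do not show that all DNAs will work equally well. At 100-fold excess, even a tenfold weaker competitor can remove about nine tenths of a shift. The untested complementary strand might also bind far more tightly than the probe. A poor bait could lose the protein during washing.

Measure binding to each strand, the duplex and scrambled controls matched in length and composition, varying repeat number at constant length. For surface plasmon resonance, load about 60 response units of each biotinylated DNA. Inject a blank and twofold protein steps from 50 to 800 nM, allowing three minutes on and ten off, and adjust to bracket each dissociation constant (Kd). Fit equilibrium response against protein concentration P using R = Rmax × P/(Kd + P). Confirm that any tag alone does not bind.

Choose the DNA with the lowest apparent Kd and enough repeats to reach the binding plateau, then size the column with a small pilot capture. Convenience should decide only if the affinities prove similar.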